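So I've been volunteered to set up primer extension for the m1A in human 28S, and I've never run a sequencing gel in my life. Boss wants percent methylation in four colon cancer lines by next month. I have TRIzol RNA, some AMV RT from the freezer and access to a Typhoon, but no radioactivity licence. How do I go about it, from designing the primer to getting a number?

Use a fluorescent primer and poisoned primer extension, which needs only a small gel. AMV stops just before m1A, while unmethylated templates extend to a dideoxy stop a few bases later, giving two bands to compare.

- Locate the site, usually numbered A1322 (A1309 in some references), and check it against published flanking sequence. Order an HPLC-purified, 5′ Cy5 primer of about 20 nt, complementary to the downstream RNA, with its 3′ end 4 to 6 nt from the site.
- Choose a ddNTP whose first incorporation comes at least three bases beyond the m1A, shifting the primer if necessary. It completely replaces the matching dNTP, and cannot be ddTTP.
- Mix 1 to 2 µg of intact RNA with 1 pmol of primer, heat at 75 °C for three minutes without magnesium, and cool slowly to 42 °C. Avoid alkali, which converts m1A to m6A.
- Add buffer, about 5 units of AMV, 100 µM each of the three dNTPs and 500 µM ddNTP. Extend in 10 µl for 30 minutes at 42 °C.
- Add an equal volume of formamide with EDTA and Orange G, since blue dyes fluoresce in the Cy5 channel. Heat at 95 °C for three minutes.
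- Pre-run a 15% acrylamide, 7 M urea gel, ideally 20 cm long, flush the wells and load 5 µl. Run the primer about two-thirds down and scan wet, without saturating the bands.

After background subtraction, percent stop is 100 times the m1A band divided by the sum of both bands. Use three independent RNA preparations per line.

Include a primer-only lane and an unmodified in vitro transcript of the region, which reveals background stops and tests your old AMV. If it barely extends, buy fresh enzyme. If products run past the dideoxy stop, raise the ddNTP.

Report percent stop as a lower bound on methylation, since any readthrough undercounts it. All four lines may well be high, so confirm small differences by LC-MS on purified 28S. For absolute percentages, calibrate against that measurement on the same preparations, since AMV may stop differently on a short m1A oligo, even one with matching sequence.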